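Dear colleague,

A JNK reporter is meant to show which cells in injured fly tissue have switched on stress signalling. Yet after prolonged killing and a recovery period, it lights up mainly survivors, probably because cells far into death run out of reporter. Any signal that cells must maintain can fail in those most affected. That brings me to your plan.

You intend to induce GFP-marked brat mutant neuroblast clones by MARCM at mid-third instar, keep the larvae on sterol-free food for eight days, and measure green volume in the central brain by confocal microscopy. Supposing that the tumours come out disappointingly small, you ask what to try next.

Your GFP also needs upkeep, and arrest could do to it what dying seems to do to the stress reporter. You would then call a persistent tumour a regressing one. I can only suspect this for brat. With prospero, however, late-induced neuroblasts in larvae that cannot pupariate become quiescent-like in about a week, and many lose GFP but remain Miranda-positive.

A shorter schedule helps the stress reporter, but would sacrifice your endpoint. Keep day eight, add day three, and stain for Miranda, GFP, DNA and phospho-histone H3. Find clusters of excess neuroblasts by Miranda, against controls matched for age and diet, and count all their members. Steady totals with a declining green share would mean that the label is fading.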